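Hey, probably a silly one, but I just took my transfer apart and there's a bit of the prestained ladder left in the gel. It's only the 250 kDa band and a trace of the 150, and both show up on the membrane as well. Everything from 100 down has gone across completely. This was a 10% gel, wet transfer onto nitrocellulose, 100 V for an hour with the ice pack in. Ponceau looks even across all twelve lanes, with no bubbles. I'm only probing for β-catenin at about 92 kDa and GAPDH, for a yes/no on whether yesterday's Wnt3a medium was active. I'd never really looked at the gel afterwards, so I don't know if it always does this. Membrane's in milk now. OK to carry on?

Yes, carry on. It's normal for some of the 250 and 150 kDa markers to stay in a 10% gel, because large proteins move out slowly. Your 100 kDa marker transferred completely and the Ponceau is even, so β-catenin and GAPDH should be well transferred, and there's nothing to change next time.

Finish the hour in milk, then cut the membrane at about 55 to 60 kDa if you'd like to probe both at once. Incubate with the primaries as usual, and take a short exposure too, so that saturated bands don't hide the difference. A stronger β-catenin band with Wnt3a than with control medium, with similar GAPDH, is your yes.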